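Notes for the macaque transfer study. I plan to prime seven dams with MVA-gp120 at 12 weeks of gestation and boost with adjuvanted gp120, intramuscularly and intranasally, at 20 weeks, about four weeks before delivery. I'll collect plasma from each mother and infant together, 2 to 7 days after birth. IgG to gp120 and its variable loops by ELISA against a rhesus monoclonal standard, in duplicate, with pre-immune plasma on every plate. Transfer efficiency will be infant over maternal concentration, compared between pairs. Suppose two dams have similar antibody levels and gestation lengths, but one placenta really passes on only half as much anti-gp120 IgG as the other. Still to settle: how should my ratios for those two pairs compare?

The antibody starts in the dam, crosses the placenta through FcRn, distributes in the fetus and then declines until sampling. A boost four weeks before delivery allows time for the response to peak and coincides with the period of greatest transfer. With similar maternal levels and gestation lengths, the two placentas receive a comparable supply.

A second source of infant antibody could conceal the difference. Intranasal boosting may raise milk antibody, but macaques, like humans, absorb very little intact IgG from the gut. Milk would have to supply a sizeable fraction of circulating IgG to matter. Fetal production is also an unlikely contributor, since MVA barely replicates and little injected protein should reach the fetus.

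After birth, catabolism and growth lower the infant's concentration. With a rough half-life of two weeks, sampling on day 7 instead of day 2 lowers it by about a fifth, partly offset in the ratio by any maternal decline. This could shift a true 0.5 to roughly 0.4 or 0.6, but would not erase it, and matching sampling days largely removes it.

At the ELISA, the monoclonal standard gives only equivalent concentrations of polyclonal IgG. That scaling applies to both mother and infant, so it largely cancels when dilutions are read within the working range.

The pair with the less efficient placenta should therefore show about half the infant-to-mother ratio of the other, for example 0.5 against 1.0. Variable-loop ratios should follow if those antibodies share the same transfer deficit.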